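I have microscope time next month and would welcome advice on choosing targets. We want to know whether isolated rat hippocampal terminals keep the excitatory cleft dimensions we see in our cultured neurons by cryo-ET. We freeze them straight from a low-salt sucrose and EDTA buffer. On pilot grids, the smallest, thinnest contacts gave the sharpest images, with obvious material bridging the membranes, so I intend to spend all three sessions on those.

Membranes can remain bridged while sitting farther apart than they did in the cell. Where only an open postsynaptic patch survives, the cleft may be around 40 nm, against roughly 31 nm when intact, and the density can still look normal. Where the postsynaptic side is sealed, expect about 32 nm. Choosing thin targets is likely to favor the open kind.

Freeze the supernatant from a 10-minute spin at 800 g, which retains both kinds, and deliberately image the bulkier contacts too. After reconstruction, page through each postsynaptic membrane and record whether it closes, ends freely or cannot be judged. Only then measure widths, using the same landmarks as in your cultures.

Keep the three categories apart. The sealed contacts are your internal control, so subtract their mean from the open mean for every preparation, then compare them with the cultures. Should both kinds disagree with the cultures, investigate buffer, tissue source and measurement settings. The evidence for widening is narrow, and it may not apply in physiological saline, so confirm that it recurs across your preparations.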